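A lipid anchor can hold a lamin at the nuclear rim even when a mutation spoils its assembly into the meshwork there. Under the microscope the mutant looks nearly normal. Its defect becomes plain once the anchor is removed too.

My reading on Golgi export runs similarly. Cells lacking the sorting factor AP-1 still empty cargo from this organelle at normal speed, through tubules that depend on microtubules. Disrupt those, and the delay appears. In both cases, a spare mechanism preserves the very thing being scored.

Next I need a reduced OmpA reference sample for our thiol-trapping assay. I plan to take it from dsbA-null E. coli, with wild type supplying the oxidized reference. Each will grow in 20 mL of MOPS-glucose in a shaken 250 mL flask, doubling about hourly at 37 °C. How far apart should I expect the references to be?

I'm assuming that losing the enzyme means losing its product. But DsbA corresponds to lamin assembly or AP-1, and the counterpart of the anchor or tubules is probably air oxidation. The analogy can't give me its speed, but OmpA's known half-time without DsbA is about five minutes. That predicts a reduced fraction near 5/(5 + 60), or 8%. My references could lie close together, and I'd blame a working assay.

Equally aerated flasks hide much of OmpA's dependence on DsbA. So I'll also grow both strains from thin inocula in 15 mL screw-cap tubes, completely filled and sealed. On opening, 1.8 mL goes straight into 200 µL of ice-cold 100% (w/v) TCA. Before adopting the sealed mutant as my low-oxidation reference, I'll confirm that its OmpA carries much less label than the shaken mutant's, while wild-type OmpA stays oxidized.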